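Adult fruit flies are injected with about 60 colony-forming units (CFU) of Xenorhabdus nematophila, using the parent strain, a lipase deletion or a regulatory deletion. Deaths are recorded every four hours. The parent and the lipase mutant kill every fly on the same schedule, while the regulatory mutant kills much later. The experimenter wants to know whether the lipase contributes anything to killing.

The usual reading takes matching curves to mean a dispensable gene, but that assumes a modest defect could have changed the outcome.

Each death follows a race between bacteria and host defenses. When the inoculum wins easily, a mildly weakened strain probably wins too. A badly weakened strain still lags, so the regulatory mutant cannot validate the lipase result. Small defects should show best where the parent occasionally loses.

It follows that you should dilute the parent in threefold steps until mortality is about 90–95%, then compare strains there and threefold higher.

Sampling sets a floor. Cell counts with Poisson mean m have a coefficient of variation of 1/√m, and a fraction exp(−m) of flies receives nothing. Ten CFU gives 32% variation but almost no empty injections, whereas three leaves 5% uninfected.

Because close races are slower and sensitive to dose, watch for about four days and plate every inoculum. Use over 50 flies per group, log-rank tests against the concurrent parent, and independent repeats. These targets rest on limited evidence, so let your titration decide.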